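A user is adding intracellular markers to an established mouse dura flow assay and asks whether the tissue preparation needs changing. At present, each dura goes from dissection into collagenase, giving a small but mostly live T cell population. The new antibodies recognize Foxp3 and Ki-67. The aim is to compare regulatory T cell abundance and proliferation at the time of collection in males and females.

**Assessment.** The order of preparation becomes a concern when dural cells must spend hours with PMA and ionomycin, or with peptide, to reveal cytokines. In those assays the membrane is stimulated before it is digested, since limited evidence suggests that this preserves viability. Foxp3 and Ki-67 are already present at collection and are stained without stimulation. Their intracellular location gives no reason to delay digestion, and added culture could alter the state being measured.

**Action.** Retain the current preparation.

1. Place the fresh dura in 1 mL RPMI containing 2% serum, 10 mM HEPES, collagenase D at 2.5 mg/mL and DNase I at 125 µg/mL, and hold it at 37°C for 30 minutes.
2. Dissociate it mechanically, use a 70 µm filter to remove clumps, and rinse the cells twice with cold PBS.
3. Label dead cells and surface antigens.
4. Fix and permeabilize with a transcription factor buffer set, then add the two new antibodies.

**Reporting.** Give the parent gate count beside each percentage, because a single dura supplies few regulatory cells.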